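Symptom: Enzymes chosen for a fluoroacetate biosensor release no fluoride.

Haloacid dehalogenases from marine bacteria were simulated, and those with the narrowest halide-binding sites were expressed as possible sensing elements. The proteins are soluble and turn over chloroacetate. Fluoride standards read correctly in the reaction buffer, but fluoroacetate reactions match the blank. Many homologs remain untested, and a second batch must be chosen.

Likely cause: These enzymes only dechlorinate. A narrow simulated pocket is not a dependable sign of defluorination, which relies partly on the C-terminus and other residues away from the active site. Choosing by clade will not solve this, because both activities occur within clades.

Remedy: Rescore every homolog, including those rejected as too wide. Train a random forest on aligned, one-hot encoded, untrimmed sequences of assayed defluorinators and confirmed negatives. Because its track record is short, test it on sequence clusters excluded from training. Then assay mostly dissimilar top scorers, with a few lower scorers as checks.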